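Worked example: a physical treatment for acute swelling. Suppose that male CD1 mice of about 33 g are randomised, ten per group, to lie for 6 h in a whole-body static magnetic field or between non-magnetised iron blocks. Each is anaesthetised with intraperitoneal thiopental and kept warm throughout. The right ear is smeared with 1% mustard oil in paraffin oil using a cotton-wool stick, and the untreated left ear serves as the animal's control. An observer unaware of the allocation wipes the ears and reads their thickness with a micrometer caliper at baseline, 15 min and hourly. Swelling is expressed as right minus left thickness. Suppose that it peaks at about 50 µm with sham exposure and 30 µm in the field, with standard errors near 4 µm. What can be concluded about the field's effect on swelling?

Your groups differ by 20 µm, with a standard error of about 5.7 µm when the two errors are combined. That is 3.5 standard errors, giving a 95% interval of roughly 8–32 µm. A mouse ear is roughly 200–300 µm thick, so the sham response is about a 20% increase, well short of the tissue's capacity to swell. A caliper reading to about 10 µm can resolve that in group means.

The first thing I would question is whether the left ear stays unaffected, since mustard oil could act on it through the circulation or nervous reflexes. A smear of roughly 10–20 µL delivers 0.1–0.2 mg. Even if fully absorbed, that averages only about 3–6 µg per gram of mouse, against roughly 10,000 µg per mL at the treated surface, and the compound reacts quickly with tissue thiols. The neurogenic response is also mainly local. Equal swelling of the left ear in both groups would cancel from the comparison. To create your result, the left ears would have to swell 20 µm more in the field, which is 40% of the whole sham response. That is implausible, and your baseline readings let you confirm it directly.

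The other mismatch is that one thiopental dose will not normally last six hours, so top-ups will be needed, and anaesthetic depth can affect ear perfusion. However, both groups are anaesthetised and warmed alike, and nothing suggests a dosing imbalance large enough to remove 40% of the swelling. Hourly readings are also frequent enough for oedema that builds and fades over hours.

You can conclude that the field reduced peak mustard-oil ear swelling in these anaesthetised mice by about 20 µm, or 40%, relative to sham. The left ear is a reasonable control. The experiment does not identify the mechanism or establish a benefit in other kinds of swelling.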